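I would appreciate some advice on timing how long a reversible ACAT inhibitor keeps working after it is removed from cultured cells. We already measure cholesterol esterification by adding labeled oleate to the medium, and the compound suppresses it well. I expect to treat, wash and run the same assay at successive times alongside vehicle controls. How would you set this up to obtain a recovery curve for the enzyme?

Solubilize the cells in CHAPS at each time point and transfer the lysate into phosphatidylcholine/taurocholate micelles with a fixed excess of cholesterol. This removes the advantage that treated cells gain as cholesterol accumulates beside their idle ACAT, which would push your live-cell readings past vehicle.

React with labeled oleoyl-CoA for ten minutes at 37°C, and plot cholesteryl ester formed per milligram as a percentage of identically washed, time-matched controls. Include a dose series harvested without washing, because inhibition can withstand detergent and dilution, but that needs confirming for each compound.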